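Why might a selection miss mutants that are perfectly possible? Bacillus subtilis deprived of its normal ammonium assimilation pathway can mutate to use another, yet standard minimal plates may stay empty. They supply enough ammonium for the efficient original, and the substitute needs several times more. Conditions set by a strong system can make a weak one seem nonexistent.

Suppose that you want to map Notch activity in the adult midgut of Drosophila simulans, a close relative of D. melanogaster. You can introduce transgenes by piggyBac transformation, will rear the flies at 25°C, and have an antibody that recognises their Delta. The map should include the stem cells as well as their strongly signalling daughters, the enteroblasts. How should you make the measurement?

A single method must again serve a strong case and a possibly weak one.

| Bacterial selection | Midgut map |
|---|---|
| Efficient native pathway | Enteroblast signalling |
| Inefficient substitute | Stem cell signalling |
| Standard agar | Standard reporter, Su(H)GBE-lacZ |
| "No bypass exists" | "Notch is off in stem cells" |

Suspect, then, that the standard reporter would erase stem cells from your map. The remedies differ, however. Plates can be enriched, but natural signalling must be left alone, so the detector has to change.

In D. melanogaster, stem cells have low Notch activity that is invisible with Su(H)GBE-lacZ and visible with E(spl)mβ-lacZ, which labels enteroblasts far more strongly. Start with an mβ reporter and validate it in D. simulans. Classify cells by size and Delta staining, and measure both types against reporter-free flies. Include adult-restricted Notch RNAi, which should bring the dim stem cells down to background if their signal reflects Notch.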